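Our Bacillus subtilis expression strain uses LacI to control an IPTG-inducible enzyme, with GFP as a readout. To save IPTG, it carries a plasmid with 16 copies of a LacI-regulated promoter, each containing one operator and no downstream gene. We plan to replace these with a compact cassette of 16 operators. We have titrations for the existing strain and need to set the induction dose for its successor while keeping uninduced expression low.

The new cassette takes the operators out of their promoters, so an unchanged count may hide a stronger decoy. For TetR in E. coli, bare operators sequester more repressor than operators in promoters, even geneless ones. Start by expecting more leak, lower fold induction and a response at less IPTG. The ranking is not established for LacI in Bacillus, so test both designs.

1. Build each design with 4, 8, 16 and 32 operators, because fewer bare sites may suffice and no conversion factor exists. Give bare arrays varied 10–30 bp spacers, no sigma factor binding elements and a downstream terminator. Transcription initiation may disturb binding, although this is unproven.
2. Calculate repeats × operators per repeat × plasmid copy number, so that comparisons use matched sites per cell.
3. Include the empty backbone, since it can change growth and output by itself.
4. Titrate IPTG from zero to saturation, adding doses below the old range. Otherwise, a stronger decoy could move the transition out of view.
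5. Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ) to separate sensitivity from background. Here I is IPTG concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Leave K unreported for nearly flat curves, which cannot define it.
6. Plot K, leak and fold induction against site count for each design. Counts giving equal effects reveal relative potency.
7. Choose the shortest array that saves enough IPTG with acceptable leak, since excess sites can flatten the response. Read the working dose from that array's own curve.
8. Passage the strain and check array length by restriction digest, because repeats can be lost.
9. Measure single-cell fluorescence, because repressor decoys can increase variation that culture averages conceal.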